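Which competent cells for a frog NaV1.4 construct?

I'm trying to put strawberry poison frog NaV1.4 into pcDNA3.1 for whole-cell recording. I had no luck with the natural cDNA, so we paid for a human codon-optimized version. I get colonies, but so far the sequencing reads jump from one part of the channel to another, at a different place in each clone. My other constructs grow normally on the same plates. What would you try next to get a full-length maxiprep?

**Best answer:** Plan on resynthesis. Those jumps indicate deletions, and routine optimization can leave this gene unstable because it aims at expression. An unstable-DNA strain at 30 °C is worth trying meanwhile, but may not suffice. The known fix for poison frog NaV1.4 is maximal synonymous divergence. Give each amino acid the codon least like the native one, breaking ties away from your failed version. Remove new repeats, verify the translation, and order with vendor optimization off. Evidence is limited, so confirm stability by regrowing and fully sequencing the plasmid.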